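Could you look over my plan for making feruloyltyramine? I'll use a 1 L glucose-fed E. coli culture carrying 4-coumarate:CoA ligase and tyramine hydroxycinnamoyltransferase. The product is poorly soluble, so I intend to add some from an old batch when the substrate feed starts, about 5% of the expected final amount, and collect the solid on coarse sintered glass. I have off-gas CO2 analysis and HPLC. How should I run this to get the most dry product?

Seeding is the usual way to help a poorly soluble compound precipitate, but here you should expect it to make the broth clog your filter more readily without raising the titer. It does remove the temporary spike in dissolved product, yet respiration still drops when feeding begins. Leave the old batch out and proceed as follows.

1. Grow the cells in glucose-fed M9 at pH 7, keeping dissolved oxygen above 30%.
2. Induce with IPTG and express overnight at 16 °C. Start production at 28 °C from an OD600 near 70.
3. Feed ferulic acid at about 5 mM/h with a 10% molar excess of tyramine. Doubling that rate suppresses respiration lastingly and costs most of the titer.
4. Follow off-gas CO2. If it dips while dissolved product spikes, keep feeding, and expect recovery within about five hours.
5. Measure total product by HPLC after diluting whole broth in 0.1 M CAPS at pH 11. Harvest when the total levels off as respiration fades late in the run.
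6. Vacuum-filter promptly through 16–40 µm sintered glass. Broth kept for more than a couple of days at 4 °C can filter poorly.
7. Wash once or twice with 30–50 mL of 2% HCl, and dry the cake.

The evidence against seeds is slim, so you may want to judge them yourself. Harvest a seeded and an unseeded culture together, and immediately time equal volumes through identical filters. If only the seeded broth is slow, stay unseeded. If both filter well, use seeds only if they raise the titer. If both clog, test an earlier harvest or another separation method.

If you have only one reactor, let the product precipitate by itself and filter it on the day you harvest.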